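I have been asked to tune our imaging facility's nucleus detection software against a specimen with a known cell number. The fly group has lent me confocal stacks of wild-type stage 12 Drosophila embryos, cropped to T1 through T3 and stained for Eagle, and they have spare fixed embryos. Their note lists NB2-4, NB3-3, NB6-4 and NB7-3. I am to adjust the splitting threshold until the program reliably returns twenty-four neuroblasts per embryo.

That target would reward merging real nuclei. Four per hemisegment fits the abdomen, but the stage 12 thorax has five, so I should expect thirty. The extra cell, provisionally NB3-4, occupies the place usually assigned to NB3-3. I will stain the spares for Eagle, Msh and Engrailed and annotate them by hand. Within that Engrailed-negative pair, the medial, Msh-positive nucleus is NB3-4, and its lateral, Msh-negative neighbour is NB3-3. How often all five are visible is uncertain, so I will tune against my annotations without forcing a total.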